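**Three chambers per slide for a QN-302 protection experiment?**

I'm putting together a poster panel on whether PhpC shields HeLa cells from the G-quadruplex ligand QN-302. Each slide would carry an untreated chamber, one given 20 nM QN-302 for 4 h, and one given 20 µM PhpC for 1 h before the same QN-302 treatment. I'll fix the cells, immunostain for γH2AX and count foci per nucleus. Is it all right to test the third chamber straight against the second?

**Best answer**

Yes, that comparison is valid.

It goes wrong when people count the G-quadruplexes themselves with azMultiTASQ in pre-extracted, fixed HeLa cells. With that stain, PhpC alone boosts cytoplasmic foci around four- to fivefold, so the combination and the stabilizer sit on different baselines. You are counting γH2AX foci, and PhpC alone leaves those unchanged in HeLa cells at your dose and timing. Your untreated chamber is therefore the right baseline for both treated chambers.

Here is how to run it.

1. Seed the three chambers at equal density and let the cells attach.
2. Add 20 µM PhpC to the third chamber and incubate for 1 h.
3. Add QN-302 to 20 nM in the second and third chambers, leaving the PhpC in place, and incubate for 4 h.
4. Fix all three together, then permeabilize and block. Apply your γH2AX antibody and fluorescent secondary, and counterstain the nuclei.
5. Image the whole slide with one set of acquisition settings. Outline the nuclei from the counterstain and count the foci inside them at a single threshold.
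6. Work out the mean foci per nucleus for each chamber in each of your independent repeats.
7. Divide the two treated means by the untreated mean to get the fold rises for your graph, and compare the combination with QN-302 alone across repeats.

QN-302 will increase the count, and you should expect PhpC pretreatment to bring that fold rise down to roughly half. Since γH2AX is a DNA damage marker, a lower count in the third chamber answers your question about protection.

Keep your three chambers, test the third directly against the second, and title the panel "Effect of PhpC on QN-302-induced DNA damage."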